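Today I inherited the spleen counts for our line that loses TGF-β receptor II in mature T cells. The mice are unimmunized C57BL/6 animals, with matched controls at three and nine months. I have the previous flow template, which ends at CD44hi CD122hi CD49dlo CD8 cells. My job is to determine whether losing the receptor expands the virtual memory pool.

These counts come from tallying everything in that gate, including Ly49+ CD8 Tregs. TGF-β sustains those cells but restrains virtual memory cells, so opposing changes could hide an expansion. Tregs also peak at midlife and apparently manage without T-bet, so I cannot assume equal contamination across ages or lines.

I will add 14B11, measure each mouse's Ly49+ share, f, and report gate count × (1 − f), with Ly49+ counts alongside. Since reports conflict, I will check that our Ly49+ cells are Helios-rich before interpreting them as Tregs.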